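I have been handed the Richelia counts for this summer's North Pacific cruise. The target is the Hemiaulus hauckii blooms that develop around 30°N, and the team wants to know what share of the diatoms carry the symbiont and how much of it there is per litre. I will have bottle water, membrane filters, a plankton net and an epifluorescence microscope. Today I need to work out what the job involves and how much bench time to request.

My first thought was to count orange trichomes on filters, but in this host they may be red and invisible there. I could record zeros throughout a thoroughly colonised bloom. So I will use filters for hosts per litre and book microscope time at every station for live net material. I will count cells on glass, press them gently open, and search the dispersed contents with red-passing optics. A trichome with a terminal heterocyst counts in either colour. Positives over cells scored gives me prevalence, and heterocysts per scored cell times bottle host concentration gives me abundance.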